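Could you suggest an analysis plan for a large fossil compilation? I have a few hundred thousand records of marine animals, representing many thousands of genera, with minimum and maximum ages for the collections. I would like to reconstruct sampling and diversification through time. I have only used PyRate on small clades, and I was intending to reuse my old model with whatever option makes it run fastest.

Records like yours arise as lineages originate, occasionally leave fossils that someone collects, and die out. PyRate must infer both endpoints of every lineage alongside the preservation rate. At your scale, Metropolis-Hastings does this too slowly, so you need the Gibbs sampler.

The most important change is to remove -mG if your old model includes it. Under Gibbs sampling, this Gamma variation among lineages can leave runs apparently converged on incompatible preservation rates, sometimes with a sudden late jump in the posterior. The evidence is limited, and the error is too poorly understood to adjust for. With -mG removed, expect the samplers to agree almost exactly.

Start by extending your data past both limits of the study period to reduce edge effects. Create ten versions with randomised ages, assigning a single age to each collection. Let -PPmodeltest choose the preservation model, and if rates vary over time, divide them by stage, or by series for a very long record. Add -pP 1.5 0 to estimate the prior's rate. Although that prior is also a gamma distribution, it does not switch on -mG.

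Give each Gibbs run 10 million iterations with 10% burn-in, lengthening it until every effective sample size tops 200. Then superimpose the ten preservation curves and examine each bin. If they diverge substantially, hold off pooling and launch independent chains on one set of ages. Continued disagreement points to nonconvergence. Also plot Gibbs against Metropolis-Hastings rates and times for a tractable subset, looking for a one-to-one match.

For better-resolved diversification rates, send each replicate's mean times to LiteRate using -ginput. Allow 200 million iterations initially, verify convergence, and merge the samples after burn-in.

Finally, tell readers that you ignored preservation differences among lineages, which may still matter. You can examine them on smaller subsets with Metropolis-Hastings. Trust -mG under Gibbs sampling only if long independent runs agree.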